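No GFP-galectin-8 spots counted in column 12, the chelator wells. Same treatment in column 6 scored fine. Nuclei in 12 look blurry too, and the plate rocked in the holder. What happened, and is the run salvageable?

Column 12 was almost certainly out of focus because the plate wasn't seated flat. Blur erases small spots before it defeats nuclear detection, and column 6 argues against a chelator effect. The run is probably salvageable.

1. Check the plate base and holder for debris, a stray label or overhanging seal. Wipe the bottom and reseat it so that it no longer rocks.
2. Focus manually on a column 12 well. Sharp nuclei and visible spots confirm the diagnosis. If nothing comes into focus, look for condensation, dried wells or lifting cells. Sharp nuclei without spots would make me check dosing.
3. If the cells are fixed, reimage the whole plate with the original exposure and analysis settings, autofocusing in every well. For a warped plate, add a short z-stack, roughly 5 µm either side in 1 µm steps.
4. If they were live and the time point has passed, record column 12 as missing rather than zero. Use column 6 with in-focus controls, and repeat the lost replicates. Lowering the detection threshold won't recover trustworthy counts.

Before keeping any original data, inspect columns 9 to 11 and the opposite edge, since milder blur can reduce counts without looking obviously wrong. Next time, preview all four corners before starting.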